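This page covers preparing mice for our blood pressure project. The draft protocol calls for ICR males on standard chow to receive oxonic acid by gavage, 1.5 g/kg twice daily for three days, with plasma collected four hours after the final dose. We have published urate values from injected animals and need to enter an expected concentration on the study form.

1. Enter a value near saline, because this oral regimen appears to inhibit uricase incompletely. Injection results do not scale to it.
2. For a rise, add 1.5 g/kg inosine per dose to supply precursor, expecting only about 120 µM.
3. Alternatively, try oral potassium oxonate alone, 250 mg/kg daily for seven days. Monitor the kidneys, because in Kunming mice this can raise urate alongside renal injury.
4. Pilot your choice against saline and each compound alone at one, two, four and eight hours, because results vary between laboratories and early peaks can be missed.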